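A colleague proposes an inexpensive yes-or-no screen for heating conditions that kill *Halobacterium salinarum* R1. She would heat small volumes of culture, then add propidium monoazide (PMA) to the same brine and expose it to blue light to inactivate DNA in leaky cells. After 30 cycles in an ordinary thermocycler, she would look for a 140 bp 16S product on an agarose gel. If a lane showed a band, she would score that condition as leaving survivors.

This screen could score a dead culture as surviving. Heat-killed R1 retains substantial qPCR signal after PMA treatment in brine, and the same leftover template can make a strong band.

Change the preparation and primers together, because reducing the salt alone leaves suppression weak. Transfer the cells gently to 2 M NaCl, 25 mM KCl and 15% sucrose, and **pretreat with 5 mM EDTA for 10 minutes**. Split them, adding 50 µM PMA to one portion. Both portions need 10 minutes of darkness, then 40 minutes at 0.5 cm from 470 nm LEDs, with gentle shaking on ice. Lyse in water and **amplify 579 bp of 16S**.

In qPCR, this cuts the signal from heat-killed R1 about a thousandfold, or ten cycles. Even that remainder can produce an endpoint band. Before screening, run live and killed (70°C, 10 minutes) controls with and without dye, using template dilutions to choose a cycle number below saturation. Score samples against the killed control, and read blank lanes as below detection.

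"What causes the poor blocking, and would another explanation change your advice?" she might ask.

Salt is one cause, since it impairs PMA on bare DNA too. The protein coat that EDTA disrupts might also keep dye out, though that part is conjecture. The combination works in R1 whatever EDTA's role proves to be, so adopt it and order the longer-target primers.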